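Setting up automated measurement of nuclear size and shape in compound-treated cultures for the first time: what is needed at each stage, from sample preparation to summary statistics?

Use DAPI staining, widefield imaging and CellProfiler, piloting one plate first.

1. Seed optical-bottom plates for 50 to 70% final confluence, with triplicate treatments, vehicle and a positive control.
2. Fix in 4% formaldehyde for 15 minutes, stain with 1 µg/mL DAPI for 10 minutes, and wash. Include a whole-cell stain in the pilot.
3. Capture about nine fields per well at 20x with constant, unsaturated exposure, aiming for 500 nuclei.
4. Segment, exclude border objects, and inspect outlines in treated wells too. Try StarDist if nuclei merge. If treatment leaves nuclei undetectable or fragmented, segment cell bodies to avoid dropping or overcounting those cells, and report both fractions alongside size and shape.
5. Measure calibrated nuclear area, eccentricity, solidity and integrated intensity, scoring mitotic and fragmented nuclei separately.
6. Calculate well medians, normalize to vehicle, and run statistics across at least three independent experiments, since individual nuclei aren't independent replicates.

Check counts and DNA content too, because G2 arrest alone enlarges nuclei.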